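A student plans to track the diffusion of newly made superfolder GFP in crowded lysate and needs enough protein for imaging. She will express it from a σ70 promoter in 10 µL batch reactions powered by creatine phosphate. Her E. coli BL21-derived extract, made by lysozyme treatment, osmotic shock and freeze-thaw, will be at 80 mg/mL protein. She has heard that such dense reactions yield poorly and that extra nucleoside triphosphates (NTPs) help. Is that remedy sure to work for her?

**1. Can she count on the extra NTPs?**

Yes. With this extract, promoter, reporter and scale, doubling the NTPs roughly triples the yield. The best NTP level rises with extract concentration, so a recipe suited to 20 mg/mL leaves an 80 mg/mL reaction with only about a fifth of the dilute yield. The likeliest reason is that dense extract uses nucleotides faster, leaving too little adenine nucleotide for energy regeneration, although the added NTPs might also help by binding surplus magnesium. She should expect a large improvement over the standard dense reaction, but little or no advantage over a dilute one.

**2. How should she set up the reactions?**

She first confirms that 80 mg/mL is the final protein content, with RNA excluded. Standard, or 1×, NTP is 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Her dense reaction therefore gets 2.0 mM each of ATP and GTP and 1.34 mM each of CTP and UTP. A suitable mix contains 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and 14 mM magnesium acetate. Going to 3× brings no further gain.

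Alongside it she runs a 20 mg/mL benchmark at 1×, since extra NTPs inhibit dilute reactions. A dense 1× reaction with reduced magnesium will show whether that change alone also restores yield.

**3. How does she confirm that there is enough protein to track?**

Dense extract autofluoresces strongly, so total brightness is a poor guide. She runs unboiled samples on SDS-PAGE and compares the fluorescent GFP band with known amounts of purified protein. She also images extract without DNA to learn the background that her diffusion signal must exceed. She should then make her diffusion measurements at 2× NTP in the dense lysate and keep any dilute comparison at 1×.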